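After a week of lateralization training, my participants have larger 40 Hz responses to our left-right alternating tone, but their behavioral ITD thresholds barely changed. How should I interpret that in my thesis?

I'd report it as a change in the neural response without evidence of improved ITD sensitivity. Whether training caused it depends on your controls, because the 40 Hz response also grows with alertness and sometimes attention, and a week of training may make that tone more noticeable.

The 40 Hz response mainly follows the envelope, so it isn't a direct measure of ITD coding. If you recorded a stationary or diotic tone, test the session by stimulus interaction. Similar growth in both suggests a general change, while selective growth points to processing of the switches.

Check the response at the switch rate too, since it is a more direct binaural measure. If 40 Hz is a multiple of that rate, a harmonic shares its bin and could raise the peak without any change in envelope coding. Look at 40 Hz plus and minus the switch rate. Growth there of similar absolute size would make this plausible, though not prove it.

Give the threshold change with its confidence interval, as ITD thresholds are noisy and a modest gain could be hidden. Training with large ITDs may also do little for thresholds, so look at accuracy on the trained task.

You could write, "The 40 Hz response increased after training without a reliable change in ITD thresholds. This may reflect altered processing of the stimulus, although attention, arousal and repeated exposure cannot be excluded." If you had no untrained group tested a week apart, name that as the main limitation and the next experiment.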